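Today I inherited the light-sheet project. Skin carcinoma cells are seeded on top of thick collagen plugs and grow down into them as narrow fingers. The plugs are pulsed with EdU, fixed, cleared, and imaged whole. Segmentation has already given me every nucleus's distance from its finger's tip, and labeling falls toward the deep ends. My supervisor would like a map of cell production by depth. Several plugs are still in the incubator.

What I have is a map of DNA synthesis. Calling it production assumes that cells stay put until mitosis. These fingers are 3D strands, where cells may replicate at the back and slip past their neighbors during G2. The deep ends could therefore divide most while labeling least. Labs disagree on how general this is, so I must establish it in our plugs.

Would two-color FUCCI help? It would paint shallow S cells and deep G2 cells alike, hiding the very difference I need. I will use EdU for S, phospho-histone H3 for M, cytoplasmic cyclin B1 without phospho-histone H3 for G2, and Ki-67 for cycling cells. That means extending the segmentation into the cytoplasm.

My priority is G2/S at each rank, together with M/Ki-67. Quiescence lowers numerator and denominator together, so stationary cells with uniform timing should give constant ratios. An increase toward the tip would suggest drift. The production map itself should start from raw mitotic fractions.

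I also want to see G2 cells advance as they age. I will pulse plugs for 15, 30, 60, and 120 minutes and fix without a chase. If drift occurs, freshly labeled G2 cells should follow the S distribution and unlabeled ones should lie deeper. Late S contamination makes the youngest group least trustworthy.

Some plugs must stay alive for imaging, because lingering mitoses could fool me. I will count divisions per cell-hour by position, align about a hundred tracks backward from division, and average signed velocity against the moving tip. I am looking for a G2 advance with roughly none before it.

Last, I will simulate each phase fraction using ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, where x is distance from the tip. Diffusivity D and velocity V come from tracks, with extra negative velocity in G2. Phase durations set the transitions, and mitosis returns two cells. After fitting cycle entry to the S profile, I can see whether the predicted mitoses match the real ones.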